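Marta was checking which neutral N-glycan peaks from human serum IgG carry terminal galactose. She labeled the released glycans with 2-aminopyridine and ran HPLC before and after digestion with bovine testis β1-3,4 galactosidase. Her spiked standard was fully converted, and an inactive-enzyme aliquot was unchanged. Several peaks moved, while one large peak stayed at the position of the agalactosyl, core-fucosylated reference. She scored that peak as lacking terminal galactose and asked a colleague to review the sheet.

An unmoved peak shows that galactose is missing only when the enzyme could have removed any galactose the material might carry. That condition can fail in zebrafish eggs, where a β1-4 galactose may cap the galactose of Lewis x. The cap withstands bovine testis galactosidase and blocks α1-3,4 fucosidase as well, so such samples need mass and structural evidence before anyone records a negative.

Marta's glycans came from human IgG. These are thoroughly characterized, and Galβ1-4Gal is not among their recognized features. Their galactose sits on GlcNAc, which is the arrangement her standard tested. Their usual fucose is on the core, where it does not obstruct the antennae. The match to the agalactosyl reference agrees with her reading.

The reviewer therefore approved the sheet. Marta should score the shifted peaks as galactosylated, keep the stationary peak as negative, and integrate the areas normally. There is no reason to obtain a capped standard or book MS/MS time, because her controls already cover the relevant substrate.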